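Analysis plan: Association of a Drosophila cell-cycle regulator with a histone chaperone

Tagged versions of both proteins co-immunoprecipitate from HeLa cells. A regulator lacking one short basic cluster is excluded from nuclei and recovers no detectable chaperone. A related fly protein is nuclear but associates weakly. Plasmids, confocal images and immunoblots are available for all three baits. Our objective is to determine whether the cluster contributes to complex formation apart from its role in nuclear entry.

The primary comparison will use single substitutions within the cluster. We will align it to the four-residue classical monopartite nuclear localization signal (NLS) core and alter position three, where importin is least demanding. One mutant will carry alanine, and another a milder replacement taken from the relative's NLS. Neither will carry an additional signal. Only mutants confirmed as nuclear by imaging will be interpreted, with wild type and the deletion precipitated in parallel.

Reduced chaperone recovery at comparable input and bait levels will indicate a contribution beyond import. Unchanged recovery will establish only tolerance of those substitutions.

Rescue of the deletion by an appended NLS, at any distance, will be scored as unresolved for binding. The appended basic sequence could conceivably replace the cluster in the complex, so rescue will not override a point mutant's loss.

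As supporting analysis, we will convert each candidate NLS of the relative into the cluster and verify unchanged localization. Only a gain will carry weight. We will not infer direct contact or function in flies.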